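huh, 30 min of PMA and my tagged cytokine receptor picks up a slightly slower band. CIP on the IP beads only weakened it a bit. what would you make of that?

That's most likely phosphorylation with an incomplete CIP digest. PMA activates PKC and ERK within minutes, both can phosphorylate receptor tails, and CIP often struggles on beads.

1. Repeat the digest first. Wash the beads three times without phosphatase inhibitors, EDTA or phosphate, then use about 400 units of lambda phosphatase with 1 mM manganese for 30 to 60 minutes at 30 °C, with mixing. Include mock and enzyme-plus-inhibitor tubes. Collapse only with active enzyme settles it.
2. If the band persists, the sites may be hidden. Elute by heating in 0.5% SDS, dilute tenfold into phosphatase buffer with 1% NP-40, and digest again. Should that fail too, compare PNGase F alone with PNGase F followed by phosphatase, since any N-glycans on the receptor may obscure the shift.
3. In parallel, pretreat cells for 30 minutes with 1 µM Gö6983 or 10 µM U0126. Loss with both points to ERK downstream of PKC, while loss with only Gö6983 suggests PKC acting independently of ERK.
4. If it survives the denatured digests and the gap is around 8 kDa or more, consider ubiquitin. Lyse with 10 mM NEM and blot a denaturing IP for it.

Judge the digest by the ratio of upper to lower band, since losing beads weakens both. A lower-percentage gel run longer will make that easier to see.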